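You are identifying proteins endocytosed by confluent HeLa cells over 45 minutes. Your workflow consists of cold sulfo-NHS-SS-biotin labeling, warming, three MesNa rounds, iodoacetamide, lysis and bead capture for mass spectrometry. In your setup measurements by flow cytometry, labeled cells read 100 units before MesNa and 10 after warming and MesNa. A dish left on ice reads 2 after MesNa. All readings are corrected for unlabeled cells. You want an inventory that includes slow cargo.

**Why should you mask the remaining surface biotin before lysis?**

Once membranes dissolve, beads cannot tell outside label from inside label. Your cold dish gives a residual of r = 0.02, and uptake is about f = 0.08. The surface contribution, r(1 − f)/[f + r(1 − f)], is nearly a fifth overall and reaches half for cargo with 2% uptake. A residual below 0.1%, which is also possible in HeLa cells, would seldom justify masking.

**How is the masking done?**

After washing away the iodoacetamide, add free streptavidin at 25–50 µg/mL in PBS containing calcium, magnesium and 1% BSA. Leave it for 30 minutes at 0–4 °C, while intact membranes shield the cargo. Wash five times, because carryover would occupy the cargo's biotin and reduce recovery.

**What makes the final inventory credible?**

Evidence for masking is limited and outcomes differ between labs, so confirm that never-warmed cells now stain like unlabeled ones and that warmed cells keep their internal fluorescence. Analyze a never-warmed sample prepared identically, subtract its area for each peptide, and doubt any protein barely above it.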